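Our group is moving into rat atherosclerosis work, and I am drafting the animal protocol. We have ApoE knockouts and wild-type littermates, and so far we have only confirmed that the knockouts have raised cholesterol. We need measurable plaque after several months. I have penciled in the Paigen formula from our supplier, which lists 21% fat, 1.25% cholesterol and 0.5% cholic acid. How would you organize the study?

Take that formula out of the protocol. Your littermates could eat it for months, yet it may kill all the knockouts in the first two weeks, with little warning and apparently through pulmonary edema.

Chow is enough if mild root lesions at six months of age will answer your question. For heavier disease, consider a 15% fat Paigen or cholate-free Western diet. The evidence is thin and inconsistent between groups, so test your choice in a few knockouts for at least four weeks while the rest stay on chow.

From the outset, assess breathing and activity at least morning and evening, and euthanize any rat struggling for breath. Sample lipids beforehand, near day five and weekly, withdrawing the feed if a steep rise continues. Necropsy casualties promptly, staining frozen lung, right ventricle, aorta and kidney with Oil Red O. Reject any diet that produces edema or emboli.

In the full study, continue monitoring and include both genotypes on chow. Score each rat by averaging percent plaque area over ten aortic root sections about 180 µm apart.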